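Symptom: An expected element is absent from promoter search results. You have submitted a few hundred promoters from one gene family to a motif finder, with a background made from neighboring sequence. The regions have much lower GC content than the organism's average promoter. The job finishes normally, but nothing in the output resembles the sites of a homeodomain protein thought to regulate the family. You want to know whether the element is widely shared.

Likely cause: The background may share the element's bias. Short AT-rich sites occur readily by chance in such DNA, and a modest real excess can fall below the discovery threshold.

Remedy: Build another model from the organism's entire promoter collection and rerun with all other settings unchanged. This is the change that matters most. Combine the old and new candidates, as each model can reveal motifs the other loses. Scan with these and with the protein's known matrix, if one exists.

Verification: Treat new hits as possible composition artifacts until tested, and adjust for the number of motifs.

1. Generate 10,000 shuffles that retain dinucleotide counts. The fraction with at least the observed number of sites is p.
2. Count k sites near the start and m in an equally long window immediately upstream. Use a one-sided binomial test with k + m trials and probability 0.5.
3. Test for higher conservation within sites than elsewhere in the promoters with a one-sided rank-sum test.

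Favor candidates that clear all three, but inspect position plots before discarding any.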